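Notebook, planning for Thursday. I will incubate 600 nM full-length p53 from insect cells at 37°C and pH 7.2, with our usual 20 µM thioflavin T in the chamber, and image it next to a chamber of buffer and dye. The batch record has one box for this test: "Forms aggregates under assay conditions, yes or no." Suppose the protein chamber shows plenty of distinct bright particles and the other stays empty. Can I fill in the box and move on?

The dose deserves a moment's thought. With dilute p53 of this kind, having 10 or 20 µM ThT in the reaction lowers the aggregation detected. If I were reporting how much had formed, my usual recipe would give me too small a number, and I would image with 1 µM.

But the box only asks whether aggregates form in this assay. Could the dye make a clear yes wrong? If it hinders growth, then the particles I see grew in spite of it. If it hides aggregates through background or quenching, then they were bright enough to show anyway. Either way they exist. The chamber without protein covers the remaining question of whether the dye solution makes bright specks by itself.

A dose comparison would therefore cost protein and microscope time without changing my entry. I'll keep the 20 µM recipe and image both chambers with the same illumination, exposure and display range. If the protein chamber is clearly positive against the blank, I'll write down the conditions, tick yes and move on.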